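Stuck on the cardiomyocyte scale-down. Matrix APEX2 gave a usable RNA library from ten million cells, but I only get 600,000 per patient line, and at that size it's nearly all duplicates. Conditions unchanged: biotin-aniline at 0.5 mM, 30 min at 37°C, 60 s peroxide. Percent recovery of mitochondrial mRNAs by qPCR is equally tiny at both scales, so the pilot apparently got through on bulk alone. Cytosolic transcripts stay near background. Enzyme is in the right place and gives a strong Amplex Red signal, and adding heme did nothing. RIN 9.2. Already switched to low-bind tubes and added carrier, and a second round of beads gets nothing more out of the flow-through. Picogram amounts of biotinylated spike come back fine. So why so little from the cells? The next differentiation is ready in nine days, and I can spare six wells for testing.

My best bet is that too little RNA gets biotinylated, since your controls largely clear the capture. Try 5 mM biotin-aniline first. The customary 0.5 mM comes from protein labeling and limits RNA yield, while 5 mM recovers more with little probe toxicity or loss of specificity. Don't substitute biotin-phenol, which labels off-target RNA at that dose. The gain and tolerance in cardiomyocytes are uncertain, so test both.

Amplex Red shows that the enzyme works, but not that probe and peroxide reach it during labeling. Are you labeling in maintenance medium? B-27 contains catalase and antioxidants, its albumin can bind probe, and any pyruvate also consumes peroxide. To avoid this, rinse twice and do both the probe incubation and the pulse in warm Tyrode's with glucose. Next I'd suspect scavenging by the cardiomyocytes themselves, which more peroxide may overcome, and then oxidized or poorly dissolved biotin-aniline, which calls for fresh stock.

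Use one well for your current protocol, then make cumulative changes across four more: fresh probe at 0.5 mM, then 5 mM, then Tyrode's, then 3 mM instead of 1 mM freshly diluted peroxide. Keep the 30 minute incubation and 60 second pulse, and match DMSO. Make the sixth a no-peroxide control with fresh 5 mM probe. Check that the cells look healthy before the pulse. Quench with 10 mM ascorbate, 10 mM azide and 5 mM Trolox, then lyse directly in the well. Add your spike to the lysate so that it also reports extraction losses.

Compare percent recovery of MT-CO1, MT-ND1 and GAPDH. A gain over the preceding well identifies stock, dose, medium or peroxide as limiting. With single wells, trust only severalfold changes, and choose the mildest effective condition that preserves enrichment over GAPDH and keeps the RNA intact.

For the patient lines, use a picogram-input, random-primed library kit with UMIs, and set the cycle number by qPCR. The mitochondrial transcriptome is so small that independent molecules often look like duplicates. Check your carrier too, since RNA carrier can consume reads, whereas linear acrylamide won't.

If nothing improves within nine days, pool wells within each line or measure the 13 mitochondrial protein-coding transcripts by targeted qPCR. If you only need their abundance or processing, total RNA sequencing will provide that from far fewer than 600,000 cells, provided the depletion kit spares mitochondrial mRNAs. Save some input from every line for this.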